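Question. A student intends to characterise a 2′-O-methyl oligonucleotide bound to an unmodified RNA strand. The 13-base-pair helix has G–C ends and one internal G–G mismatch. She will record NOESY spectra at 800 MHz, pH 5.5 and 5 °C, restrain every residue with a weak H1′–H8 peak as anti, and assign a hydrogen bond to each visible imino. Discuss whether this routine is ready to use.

Model answer. The routine assumes that each site holds still, although one contains identical bases that could pair either way round. A group that keeps changing its magnetic surroundings can give broad, low peaks, whose weakness says little about how far apart its atoms lie.

In ordinary duplexes, opposed guanines often trade the syn position, suppressing the NOE that would reveal it. The modified sugars could alter the populations or the rate, so the same behaviour can only be suspected here. If it occurs, she will assign too few syn bases. She may also assign too many bonds, because cold, acidic conditions can preserve the signal of an exposed imino.

The routine needs amending at the mismatch. Weak NOEs with two upfield iminos should first be modelled as a Hoogsteen pair interconverting between syn–anti and anti–syn, with only the anti imino bonded. She should derive no distances from broadened peaks. To test the model, she should place N1-methylguanosine at the mismatch in the RNA strand and record an aromatic carbon–proton correlation spectrum. A C8 about 4 ppm downfield of the anti guanines would indicate syn. Loss of the syn imino, with the others nearly unchanged, would support that orientation having existed before methylation.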